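Seven conserved genes are all that standard typing reads in Staphylococcus aureus. Purchased mice can already carry a strain that matches an experimental one at all seven. The residents then get recorded as the newcomer, and an inoculation that failed can look entirely successful. Finer typing tells them apart.

The general point is that passing an identity test only shows that you belong among the things that pass it. A new setting may contain more of those than you knew.

So consider this plan.

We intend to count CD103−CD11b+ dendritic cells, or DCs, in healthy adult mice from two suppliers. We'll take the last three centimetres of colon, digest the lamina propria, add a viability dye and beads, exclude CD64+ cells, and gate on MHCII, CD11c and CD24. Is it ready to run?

Again, a short checklist confers identity, and any resident that satisfies it joins the total. Our gate corresponds to the seven genes. The residents are colonic macrophages that carry those DC markers and lack CD64, F4/80, CD88 and CX3CR1. We'd overcount, and could mistake a difference in macrophages for one in DCs.

So the panel needs changing. Roughly 30% of this gate is CD14+, but don't discard that portion, because it includes DCs that induce Th17 cells. Add both CD14 and CD26, and plot them within your final gate. Reject the CD14+CD26− macrophages. Then multiply each mouse's gate count by its own fraction of CD26+ cells, with or without CD14.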